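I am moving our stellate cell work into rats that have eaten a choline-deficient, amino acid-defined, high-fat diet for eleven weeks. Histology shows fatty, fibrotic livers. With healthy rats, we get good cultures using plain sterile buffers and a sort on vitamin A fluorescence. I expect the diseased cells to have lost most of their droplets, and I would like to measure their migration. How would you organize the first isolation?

In mice, this diet can contaminate preparations despite sterile buffers, probably through gut bacteria lodged in the liver. Whether rats behave similarly is uncertain, so pilot one beside a healthy control and a buffer-only well, checking daily.

For both animals, supplement the digestion and all subsequent buffers with gentamicin at 70 µg/mL, penicillin at 200 U/mL and streptomycin at 200 µg/mL. Continue antibiotics after plating.

Do not assume droplet loss, either. Mice yield delicate, droplet-filled cells that glow green and seem to be stellate cells. Look for them under 488 nm excitation, sort gently, and check desmin against macrophage markers.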